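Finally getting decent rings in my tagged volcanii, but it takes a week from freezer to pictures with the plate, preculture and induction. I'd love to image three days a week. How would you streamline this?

I'd keep a liquid culture growing through the week, so that each session needs only one overnight dilution. Most of your week goes on waking the strain up, and you only need to do that occasionally.

Streak from the freezer every two to three weeks, starting the next plate before you retire the old one. Plates keep well at room temperature, bagged and in the dark. Each Friday, inoculate a colony into 5 mL of selective medium without tryptophan (unless your strain needs it to grow), and shake it over the weekend at around 37°C so it doesn't get too far ahead. On Monday, dilute it into an uninduced maintenance tube and an imaging tube, both at your usual temperature. Image on Tuesday, and repeat the split from the maintenance tube daily for sessions on Wednesday and Thursday.

Add tryptophan when you set up the imaging tube, so growth and induction happen together. Don't try to save time by inducing the starter, since a stable fusion like tagged FtsZ1 can build up into single bright foci, probably aggregates, that outlast overnight regrowth. Dense uninduced starters can have small, dim spots too, but those usually clear within about 12 hours of regrowth. If you already induce overnight, keep your concentration. If you use a short, strong pulse, compare 0.1, 0.2 and 0.5 mM overnight against it once, and keep the morning pulse if its rings look better.

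With a three to four hour doubling time, 18 hours gives roughly 20- to 60-fold growth, so start near an OD600 of 0.005 to reach 0.1 to 0.3. Set up extra tubes threefold either side until you know the timing. Keep the density at imaging consistent, because volcanii shifts from rods to discs as cultures get denser. For the same reason, check that Tuesday's cells, which are fresh from a dense culture, match Thursday's.

Make medium in one large batch and keep aliquots of salty agarose ready to melt. Restart from a colony weekly, since longer passaging invites changes in the strain or plasmid, and go back to the freezer if the signal fades or shapes drift. If you'd rather avoid daily transfers, seed each imaging culture two days ahead from one starter kept on the bench that week.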